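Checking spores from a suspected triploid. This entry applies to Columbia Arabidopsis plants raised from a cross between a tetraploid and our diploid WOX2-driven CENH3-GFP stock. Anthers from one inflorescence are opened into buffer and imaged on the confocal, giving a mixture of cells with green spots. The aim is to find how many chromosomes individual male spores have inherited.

1. Compare diploid reporter and untransformed buds of increasing age under identical settings. Results differ among labs, so confirm the timing below.
2. Pass over meiocytes, tetrads and young spores, however clear they look. The reporter is still invisible, and an autofluorescent dot mimics a centromere until the mid-uninucleate stage.
3. Choose swollen, vacuolate, late uninucleate spores, which offer real signal in one decondensed nucleus.
4. Reject older cells, since doublets and condensation confuse scoring.
5. Tally dots across complete nuclear z-stacks to avoid missing any. A triploid should peak at seven or eight.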